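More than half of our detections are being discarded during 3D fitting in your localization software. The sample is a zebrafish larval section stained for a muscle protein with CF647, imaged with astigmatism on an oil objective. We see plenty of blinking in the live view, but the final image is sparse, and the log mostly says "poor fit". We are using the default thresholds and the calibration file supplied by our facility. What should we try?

My best bet is that the calibration doesn't match the spots in your tissue. Facility files usually come from beads on a coverslip, whereas an oil objective focusing into aqueous buffer develops spherical aberration within a few microns. Real blinks then have the wrong shape and get rejected. Overlapping molecules come next, since muscle proteins are densely packed, followed by high background triggering false detections.

To tell these apart, overlay accepted and rejected detections on a few hundred raw frames, then compare short movies taken just above the coverslip and at your usual depth. Clean, isolated spots that fail mainly at depth indicate aberration, while failure at both depths suggests the wrong calibration or camera settings. Merged spots that fail mostly early in the movie indicate crowding. If the rejects are barely visible specks, you are mostly discarding noise.

For a mismatch, check the pixel size, camera gain and offset, then record your own calibration with 100 nm far-red beads, using the same optics and 20 nm steps over about ±800 nm. Refit an existing movie with it. Beyond a few microns deep, use beads in a gel at that depth, or estimate the PSF from your blinking data with INSPR or uiPSF. Some rejection is normal, because molecules more than roughly 500 nm from focus fall outside the useful range.

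For crowding, turn off the 405 nm laser and wait at full 640 nm power until blinks separate before recording. Multi-emitter fitting may rescue existing movies. For background, use inclined illumination, fresh buffer and temporal median subtraction, and raise the detection threshold slightly.

Avoid simply loosening the fit threshold, which fills in the image with unreliable z positions. If problems persist, cut 5–10 µm sections directly onto coverslips and image the bottom 2 µm, or use a silicone objective with a new calibration. If you can do without z, remove the cylindrical lens and image in 2D.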